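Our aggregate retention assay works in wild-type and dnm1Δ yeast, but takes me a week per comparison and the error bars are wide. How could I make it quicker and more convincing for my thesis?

To make it convincing, add dnm1Δ fzo1Δ as your main test and keep dnm1Δ as a morphology control. Unopposed fusion in dnm1Δ makes nets that can concentrate matrix aggregates in the mother, masking or even reversing a retention defect. The double stays tubular, so more inheritance by its buds would support a role for remodeling, though not fission alone, since it also lacks fusion. Delete FZO1 in your dnm1Δ strain, as the reverse order loses mtDNA, and confirm the shape in your background.

For speed, run all strains together, fix the samples and automate the scoring. That usually removes the slowest step and stops day-to-day variation from obscuring the strain difference.

First, plot your existing results by day, joining each wild type to its dnm1Δ partner. If they rise and fall together, a paired analysis may tighten the comparison immediately. Then check counting noise: near 50% retention, 50 cells give a standard deviation of about 7 percentage points, and 200 give 3.5. Scatter of that size calls for more cells, while much larger scatter points to cultures or timing.

1. Keep fresh plates ready and start overnights on consecutive days, so that replicates overlap. Use several dilutions to catch log phase, and raffinose if the reporter is galactose driven.
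2. Use identical induction and chase times, then fix in 4% formaldehyde for 10 to 15 minutes and wash into PBS. Check once against live cells that foci and mitochondria survive, and image live if they don't.
3. Collect z-stacks at saved positions in a concanavalin A coated, glass-bottom multiwell plate, aiming for 200 budded cells per sample.
4. Segment with Cellpose and detect foci with one Fiji macro, validated against about 100 cells of each strain scored blind.
5. Compare similar bud sizes, and divide the bud's share of aggregate signal by its share of a mitochondrial marker. This corrects for altered mitochondrial inheritance, but not for aggregates collecting in nets.
6. Decide on four or five independent runs in advance. Show each run's mean and report the paired difference with its 95% confidence interval.

Once set up, a full replicated comparison should fit in roughly the week that you now spend on one.

For an examiner, add rescue of dnm1Δ with DNM1 under its own promoter. A second fission mutant such as fis1Δ also forms nets, so dnm1Δ mgm1Δ is more informative: it is tubular and thought to limit clustering through the matrix, though its cristae may be altered too. Add time-lapse of 20 to 30 divisions per strain if you need to distinguish retention from clearance in the bud, and track whether foci merge more slowly in the doubles.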